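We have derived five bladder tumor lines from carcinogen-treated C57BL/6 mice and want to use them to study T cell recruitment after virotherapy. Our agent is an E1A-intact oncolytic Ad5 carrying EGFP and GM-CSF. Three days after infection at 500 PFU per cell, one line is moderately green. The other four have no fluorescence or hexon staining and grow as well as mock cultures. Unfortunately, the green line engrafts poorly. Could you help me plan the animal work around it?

Data like these often arise because human adenovirus can enter a mouse cell, express its early genes and then stall. The culture stays dark and healthy, yet it may raise surface MHC I and CD80 and form tumors that respond to treatment. Your other four lines are therefore still candidates, and E1A should decide which ones stay.

1. Infect all five at 0, 10, 100 and 1,000 PFU per cell, alongside a permissive human line such as A549.
2. Blot for E1A at 24 and 48 hours. Include a sample washed and harvested immediately to reveal inoculum carryover. Settle faint bands by RT-qPCR with a no-reverse-transcriptase control. Viral DNA is insufficient because particles can simply stick to cells.
3. Keep every line with newly expressed E1A. Drop one only if E1A is undetectable at the top dose while the human control works.
4. Follow EGFP, GM-CSF, hexon and viability through day four to learn what each line can model. Questions about the payload, lysis or spread still need lines that support those processes.
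5. Stain for MHC I and CD80 at about 100 PFU per cell, at a time when E1A is detectable. Analyze all live cells without an EGFP gate. Calculate (treated median fluorescence − background) / (mock median fluorescence − background) in three independent experiments.
6. Implant a retained line that engrafts well into immunocompetent mice. Compare vehicle, live virus, UV-inactivated virus and unarmed vector, starting with five intratumoral doses of 7.5 × 10^8 PFU. Deplete CD8 cells to test whether any benefit depends on them.

The support for this approach comes from one mouse line and one backbone, and E1A marks entry without being a proven cause of immunity. The last two steps will tell you whether your bladder lines actually respond.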